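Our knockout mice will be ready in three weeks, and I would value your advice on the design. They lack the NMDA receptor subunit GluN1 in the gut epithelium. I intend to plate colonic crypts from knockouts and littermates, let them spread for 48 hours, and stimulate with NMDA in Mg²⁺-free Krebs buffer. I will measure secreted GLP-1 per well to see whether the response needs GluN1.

Run straight away, this could give low GLP-1 in both genotypes and persuade you that GluN1 is irrelevant, when you have really measured depleted wells. Crypts that have settled and spread can detach quickly once Mg²⁺ is withdrawn.

Use these three weeks for a practice run on spare cultures. Carry wells through every step in Krebs containing either 0 or 1.2 mM MgCl₂, at the same temperature and pH and with the same washing. Keep others in warm medium. Photograph fixed fields beforehand and afterwards, and count what stays.

Should both buffers leave the crypts in place, check viability and secretion and proceed as planned. Should both fare worse than medium, sort out the handling and repeat. Should only zero fail, try 1.2 mM in washes and stimulations, then step down through 0.6, 0.3 and 0.1 mM. None is guaranteed safe, and lingering block could hide a response.

Your genotype question needs primary crypts, so confirm tolerance in the knockouts too, and use the lowest level at which both stay attached, viable and normal in basal secretion.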